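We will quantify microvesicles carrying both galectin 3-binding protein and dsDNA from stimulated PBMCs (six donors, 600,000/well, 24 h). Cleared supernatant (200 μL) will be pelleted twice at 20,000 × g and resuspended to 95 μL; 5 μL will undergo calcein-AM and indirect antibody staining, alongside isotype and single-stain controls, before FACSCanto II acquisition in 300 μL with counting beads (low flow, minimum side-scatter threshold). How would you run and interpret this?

Run it as planned, and read calcein-positive events bearing both markers as double-positive microvesicles. Set compensation with the single stains and gates with the isotypes, convert to concentrations using the beads, and compare conditions within each donor.

Could separate vesicles crossing the laser together mimic double positivity? That requires a crowded sample, and each tube holds the equivalent of only about 10.5 μL of supernatant in 300 μL, nearly a 30-fold dilution. At roughly 10 μL/min, a measurement lasting a few microseconds samples about a picolitre. Even assuming 10⁸ to 10⁹ pelletable vesicles per mL of supernatant, only roughly 0.3 to 3% of events would include a second vesicle, and fewer would pair the two markers. That is too little to create a substantial double-positive population.

Multiply the bead-derived concentration in the tube by 28.5 to express it per volume of supernatant. Report this alongside the double-positive percentage for all six donors, describing the counts as recovered vesicles within the Canto's detection range.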